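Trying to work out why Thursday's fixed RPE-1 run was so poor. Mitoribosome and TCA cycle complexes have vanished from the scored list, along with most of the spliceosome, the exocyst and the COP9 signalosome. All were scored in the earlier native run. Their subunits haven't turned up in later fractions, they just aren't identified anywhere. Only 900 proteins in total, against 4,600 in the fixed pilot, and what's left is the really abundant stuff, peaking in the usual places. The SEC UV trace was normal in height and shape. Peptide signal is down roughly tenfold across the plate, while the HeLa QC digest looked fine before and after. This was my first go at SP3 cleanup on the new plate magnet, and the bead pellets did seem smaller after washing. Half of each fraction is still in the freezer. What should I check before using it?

You most likely lost beads, and the protein on them, during the SP3 washes on the new magnet. The normal UV trace puts the loss after SEC, the HeLa QC clears the instrument, and a tenfold drop would leave just the abundant proteins in their usual places. Nothing suggests the complexes fell apart.

Keep the fractions frozen and test spare fixed lysate, diluted in SEC buffer to a typical fraction's concentration. Run triplicates on the new magnet against the pilot's cleanup, saving every supernatant and wash, and compare peptide yields. Check these in order:

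- Spin the saved washes or put them on a trusted magnet. A brown pellet confirms bead loss. Make sure the plate sits snugly, allow at least 2 to 5 minutes for capture, and pipette slowly away from the beads. Ring and side magnets can also hold them above a small liquid volume.

- If beads are retained, look for unbound protein in the first supernatant by drying it down and running a silver-stained gel. Dilute fractions need enough beads, around 0.5 µg/µL, with at least 50% final ethanol and 10 minutes of mixing. Wash in fresh 80% ethanol, and avoid pipette mixing because the clumps stick to tips.

- If binding is fine too, suspect digestion or recovery. Don't dry the beads hard, and make sure they are submerged and dispersed in pH 8 buffer with fresh trypsin. Confirm that crosslink reversal matched the pilot.

Once yields match the old method, process two or three real fractions, including one that should contain the COP9 signalosome or mitoribosome. Commit the rest when signal and identifications approach those of the equivalent fixed pilot fractions, which are a fairer benchmark than the native run.

If the magnet stays unreliable, return to the pilot's cleanup or use S-Trap, which handles SDS well. And if Thursday's washes still exist well by well, keep them, as the lost beads may still be digestible.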